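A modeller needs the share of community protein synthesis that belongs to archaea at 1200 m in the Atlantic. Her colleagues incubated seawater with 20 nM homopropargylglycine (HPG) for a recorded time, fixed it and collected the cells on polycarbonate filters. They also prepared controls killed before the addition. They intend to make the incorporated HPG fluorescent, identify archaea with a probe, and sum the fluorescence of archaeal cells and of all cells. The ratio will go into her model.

Start with what the camera records. A cell containing an amount of label L gives a brightness of roughly eL + B, where e reflects tagging efficiency and B is background. It is detected only if eL exceeds a margin M, set by the variation in background and killed cells. The smallest detectable label content is therefore M/e.

In bright samples, nearly all active cells exceed this limit. At depth, many lie near it. If archaea are the fainter group, they drop out disproportionately, and the error does not cancel in the ratio. Longer exposure brightens the background too, so we must raise e and lower B, which tends to lower M.

1. Keep agarose off the wedges, including killed controls, since embedding before clicking roughly doubles B. Enzymatic permeabilisation appears unnecessary at this stage.
2. Raise e with copper-chelating picolyl azide, which reveals about twice as many cells as standard azide. Use 5–10 µM Alexa Fluor 488 picolyl azide in 300 µl of fresh copper click mixture for 30 minutes in darkness at room temperature.
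3. Wash three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
4. With free dye removed, embed in 0.1% low-melting agarose, permeabilise and perform CARD-FISH in a different colour.
5. Lower B about threefold by drying the wedge face down on a thin coat of 3% gelatine on glass and peeling it away. Inspect the peeled filter and compare counts before and after, allowing for fragments inflating totals.
6. Photograph at least 800 DAPI-stained cells per replicate at a constant, unsaturated exposure, starting near two seconds. Accept HPG signals that coincide with DAPI and exceed a threshold leaving under 2% of killed cells positive.
7. Compute A = mean grey value × signal area / incubation hours for each positive cell. The archaeal share is ΣA(archaea) / ΣA(all cells).

This share assumes that both groups incorporate HPG comparably. The full sequence with CARD-FISH has not been validated, so measure cell and signal retention on trial wedges first.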